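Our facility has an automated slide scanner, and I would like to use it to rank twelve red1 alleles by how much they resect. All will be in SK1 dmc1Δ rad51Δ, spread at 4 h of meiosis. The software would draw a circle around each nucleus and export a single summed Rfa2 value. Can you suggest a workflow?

Keep the images, because that sum will include large, DAPI-poor Rfa2 clumps. These grow more frequent as Red1 drops in your background, and they are common in rad50S cells without any resection. Add Zip1 staining and a matched rad50S slide, then classify clumps separately from foci and tracks in at least 100 Zip1-positive nuclei per allele. For resection, run CCT6 Southern blots, taking the fraction of lane signal in bands above the parental band, less the 0 h fraction. Rank the alleles from those values together with separately measured break levels.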